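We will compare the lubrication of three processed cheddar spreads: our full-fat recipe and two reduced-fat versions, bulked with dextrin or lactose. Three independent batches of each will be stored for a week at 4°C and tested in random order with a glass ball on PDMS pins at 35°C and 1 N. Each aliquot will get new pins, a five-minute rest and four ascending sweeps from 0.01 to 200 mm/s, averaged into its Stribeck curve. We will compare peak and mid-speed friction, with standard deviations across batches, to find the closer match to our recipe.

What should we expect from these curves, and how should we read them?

You will probably see friction rise to a low-speed peak, fall as spread is drawn into the contact, and perhaps turn upward near 200 mm/s. The full-fat recipe should be lowest at low to middle speeds if released fat coats the PDMS. Dextrin may narrow the gap by thickening the water phase, while lactose should add less viscosity, though I would not bet heavily on their order.

Fresh pins, random order and independent batches deal well with carryover, drift and manufacturing variation. My main concern is averaging the four sweeps. The first meets a fairly intact spread, whereas the later ones meet material that has been sheared at high speed and kept warm, with time to release fat or lose water. A spread that starts rough and becomes oily could give the same average as one that lubricates steadily. Small standard deviations would not expose this, since every batch could change in the same way. The earliest part of the peak may also reflect the pins flexing before they slide, so mid-speed friction deserves more weight.

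High friction in the lactose version would have two plausible explanations. It could reflect the missing fat, or lactose could have crystallized during the week at 4°C. That depends on its concentration in the water phase, which you haven't given, and five minutes at 35°C may not dissolve the crystals. They would be a real product defect, but one with a different remedy.

Run the measurements as planned, but compare the sweeps separately, using the first as the primary result because it is closest to the product as eaten. Also look at a smear of each stored batch under crossed polarizers at 35°C for angular crystals. Call a spread the closer match if its advantage exceeds the batch scatter, and if the order reverses in later sweeps, report that the match depends on how long it is worked.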